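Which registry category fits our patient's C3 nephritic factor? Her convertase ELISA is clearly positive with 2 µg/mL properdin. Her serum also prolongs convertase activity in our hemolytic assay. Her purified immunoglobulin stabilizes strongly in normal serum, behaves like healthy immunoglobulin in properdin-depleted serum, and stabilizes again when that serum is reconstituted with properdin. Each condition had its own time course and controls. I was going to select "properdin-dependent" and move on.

Go ahead and select it. The activity disappears when properdin is removed and returns when it is restored, which is what dependence means. The restoration also shows that the depleted serum was otherwise able to support stabilization.

Registry entries go wrong when someone chooses a subtype from a positive ELISA at one properdin concentration. An antibody can bind in that well even though circulating amounts of properdin suppress its function, so an inhibited antibody gets entered as independent. Such an antibody would have performed best in your depleted serum. Yours was inactive there, which excludes both the inhibited and the independent categories.

For the supporting fields, use the times when control lysis had returned to background in each condition. Divide her mean lysis by the matching control mean, and enter all three ratios with their cutoffs. List the ELISA as evidence of binding, state its properdin concentration, and give functional testing as the basis of classification. You need no further experiment for this entry, although the category alone should not be read as a prognosis.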